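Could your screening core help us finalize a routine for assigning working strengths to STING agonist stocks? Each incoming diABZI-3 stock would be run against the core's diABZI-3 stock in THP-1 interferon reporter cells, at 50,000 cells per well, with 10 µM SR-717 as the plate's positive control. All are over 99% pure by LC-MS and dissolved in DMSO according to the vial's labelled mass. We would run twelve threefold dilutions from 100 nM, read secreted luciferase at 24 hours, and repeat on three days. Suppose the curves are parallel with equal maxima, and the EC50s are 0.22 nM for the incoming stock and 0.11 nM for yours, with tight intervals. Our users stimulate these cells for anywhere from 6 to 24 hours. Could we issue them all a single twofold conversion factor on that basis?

A factor measured at 24 hours will hold at 6 hours if the stocks differ only in how much of the same molecule they contain. Different agonists can enter cells or sustain signalling at different rates, but both stocks here are diABZI-3. SR-717 only confirms that the plate responded and never enters the ratio.

The first opportunity for a difference is the vial. Chromatographic purity does not establish the amount present, so fill error, residual solvent or incomplete dissolution could all alter the true concentration. Salt form could contribute, though too little to explain twofold. Each of these gives a fixed factor, independent of exposure time. Degradation of half the material is inconsistent with the stated purity. An unresolved isomer could escape LC-MS, but nothing points to one, and parallel curves with equal maxima are what simple dilution predicts.

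During dilution and incubation, compound can stick to plastic, bind serum proteins or be taken up by cells, which may matter at subnanomolar concentrations. Once the stocks are matched for actual concentration, however, those losses act equally on both. The series extends to about 0.0006 nM, bracketing both EC50s comfortably, and agreement over three days argues against a chance pipetting error.

Secreted luciferase then accumulates, so a 6 hour reading will be weaker and may have a different EC50. That shift should also be shared, since cells receiving the same concentration of the same compound follow the same time course.

A single factor can therefore be issued with high confidence for 6 to 24 hours. This incoming stock should be assigned half the strength of the core's stock and used at twice the nominal concentration, with each later stock receiving its own factor from the same routine.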